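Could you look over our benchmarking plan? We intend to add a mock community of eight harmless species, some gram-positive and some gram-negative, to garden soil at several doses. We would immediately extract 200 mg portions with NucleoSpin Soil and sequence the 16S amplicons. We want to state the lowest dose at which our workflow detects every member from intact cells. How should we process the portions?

Separate the cells first, then lyse them with the soil solids returned. For freshly added bacteria, this gives more intracellular DNA on average than lysing soil whole, so direct bead-beating could leave you with a needlessly poor detection limit.

1. Wash 200 mg for 5 minutes in 1800 µL of PBS with 5 mM EDTA.
2. Wash again for 5 minutes in 200 µL of 0.125% trypsin, then add 50 µL of 0.125% trypsin inhibitor for another 5.
3. After each of the two washes, spin at 500×g for 10 minutes and save the supernatant.
4. Pellet the pooled supernatants at 10,000×g for 30 minutes. Keep every spin at 4 °C.
5. Bead-beat the pellet together with the solids.

Gram-positive members will still be especially under-recovered, so report a limit for each species.

Other labs have had mixed results, so first compare triplicates, with and without solids, against washed soil lysed whole. Quantify native 16S and a mock member by qPCR, diluting to detect inhibition. Run your dose series with whichever preparation recovers most.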